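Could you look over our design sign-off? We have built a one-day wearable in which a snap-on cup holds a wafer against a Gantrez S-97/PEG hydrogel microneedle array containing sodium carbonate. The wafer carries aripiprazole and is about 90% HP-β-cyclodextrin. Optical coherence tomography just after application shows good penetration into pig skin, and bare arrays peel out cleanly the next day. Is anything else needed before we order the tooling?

Signing off now would credit the assembled device with a clean removal that you have shown only for bare arrays. Your wafer dissolves into concentrated cyclodextrin, and under that exposure this gel can shed its tips within a day, however well it penetrated. Holding the wafer in a cup does not prevent that contact.

Hold the order and run complete devices in skin for 24 hours. Include devices whose wafers contain glucose in place of cyclodextrin, and repeat both versions with citric-acid-crosslinked PVA/PVP needles, the better starting material for your wafer.

After removal, put each array and its skin site under a microscope before anyone cleans them. Look for plugged pores that line up with shortened needles, and record the percentage of the original needles missing tips on each device.

If only the cyclodextrin version breaks, change the hydrogel. If the glucose version breaks too, investigate cure, swelling and peeling. Evidence for this failure is sparse and its frequency is unknown, so let your own assembled devices settle the design.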